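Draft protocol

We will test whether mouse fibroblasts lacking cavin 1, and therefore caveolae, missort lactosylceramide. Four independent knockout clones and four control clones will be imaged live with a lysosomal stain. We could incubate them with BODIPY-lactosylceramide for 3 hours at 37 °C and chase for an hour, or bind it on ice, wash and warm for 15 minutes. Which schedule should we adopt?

Comments

Most readers would worry about clonal quirks, but four independent clones per genotype cover that reasonably well.

The schedules differ in how hard they make the cells work. An undemanding test tends to miss whatever comes into play only under strain. Tossing a dormant darkling beetle can suggest that it is flightless, whereas stranding it on a wet tile gets it airborne, probably by supplying a motive.

The cold pulse likewise presents little challenge: one membrane's worth of probe, probably taken in mostly by routes faster than caveolae. It could clear cavin 1 of a role that it really has. Caveolin 1 knockout fibroblasts can look normal at 15 minutes yet missort after sustained loading. Laboratories disagree about that, and extending it to cavin 1 is only a suspicion, so take the first schedule and check as follows.

1. Leave 5 µM albumin-complexed probe on for the full 3 hours at 37 °C.
2. Wash, chase for 1 hour and measure the share of fluorescence within lysosomes.
3. Use the 15-minute schedule as a control, expecting no difference.
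4. If loaded cells also match, change dose and duration one at a time before concluding that sorting is intact.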